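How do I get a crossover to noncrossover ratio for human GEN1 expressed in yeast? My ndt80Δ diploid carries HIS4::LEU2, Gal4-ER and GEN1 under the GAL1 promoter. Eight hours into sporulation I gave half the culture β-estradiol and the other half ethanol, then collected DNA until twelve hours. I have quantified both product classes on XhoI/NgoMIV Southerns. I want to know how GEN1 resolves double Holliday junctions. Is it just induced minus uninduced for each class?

**Best answer:** That subtraction can make an unbiased enzyme look crossover-specific. Your arrested cells are still making double-strand breaks, which keep maturing into noncrossovers (NCOs). GEN1 probably cuts some of those young intermediates, so you would subtract NCOs that the induced cells never got to make. That mechanism is inferred, but you can remove the background experimentally.

Rebuild the strain with REC104-FRB, RPL13A-FKBP12, fpr1Δ and tor1-1, so that rapamycin stops breakage. Let junctions accumulate until Zip1 staining shows 80–85% of cells fully synapsed, usually at seven hours. Add 1 µg/mL rapamycin and wait about an hour, confirming in a pilot that breaks approach background. Then take a sample, add 4 µM β-estradiol and collect through twelve hours.

Keep a rapamycin-only flask, in which junctions, crossovers (COs) and NCOs must all plateau. If they don't, check depletion and induce later.

From the flask given both drugs, calculate (final CO − CO at induction) / (final NCO − NCO at induction). A value near one means unbiased resolution. One hotspot can reveal a strong bias, but don't interpret small differences.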